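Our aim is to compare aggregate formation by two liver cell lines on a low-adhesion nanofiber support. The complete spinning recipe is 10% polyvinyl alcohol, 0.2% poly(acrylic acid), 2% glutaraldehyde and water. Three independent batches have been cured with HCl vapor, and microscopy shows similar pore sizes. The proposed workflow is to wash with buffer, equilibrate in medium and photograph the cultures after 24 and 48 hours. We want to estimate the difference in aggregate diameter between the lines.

Preparation will proceed with the proposed buffer wash. Washing first causes trouble when these fibers carry a blended adhesion peptide, which escapes unless the cured material first spends about 12 hours in 1 M NaOH. This recipe contains no peptide, so there is none to retain. Alkali could also change the weak adhesion on which the experiment relies.

After washing, supports will receive medium changes until the pH equals that of fresh medium. They will then be disinfected and conditioned, and extracts will be screened for cytotoxicity. Both lines will be seeded at the same density on every batch.

An analyst unaware of cell identity will measure aggregates in preselected fields. Equivalent diameter will be calculated as twice the square root of (projected area divided by π). We will take the median for each well, average those within each line and batch, and report the paired difference at 48 hours with its confidence interval. The earlier images will be descriptive. Clumping will be interpreted as normal behavior on this surface.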